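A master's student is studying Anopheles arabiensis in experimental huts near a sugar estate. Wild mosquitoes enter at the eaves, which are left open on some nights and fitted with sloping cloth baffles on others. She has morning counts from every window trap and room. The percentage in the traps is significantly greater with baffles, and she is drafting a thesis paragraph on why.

**1. Which feature of these huts complicates her explanation?**

The baffles sit across the entrance, so they may reduce arrivals as well as escapes. Lower room counts alone can push the percentage up roughly 20 points. Statistical significance does not reveal which count changed.

**2. What should she calculate before proposing a cause?**

She needs female counts per hut-night for trap, room and total, then baffled-to-open ratios with confidence intervals, adjusted for hut, sleeper and date. The trap ratio shows whether capture increased. Dividing the unadjusted trap ratio by the room ratio gives the pooled odds ratio, so an unchanged trap catch and a halved room count double the odds.

**3. What may she conclude?**

If the room count falls and the trap count does not rise, she should attribute the percentage to emptier rooms, possibly through restricted entry. Diversion becomes plausible if the trap count rises without the total shrinking. Research on baffles is thin and conflicting, so she must check which pattern her own intervals support, accepting that they may allow both.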